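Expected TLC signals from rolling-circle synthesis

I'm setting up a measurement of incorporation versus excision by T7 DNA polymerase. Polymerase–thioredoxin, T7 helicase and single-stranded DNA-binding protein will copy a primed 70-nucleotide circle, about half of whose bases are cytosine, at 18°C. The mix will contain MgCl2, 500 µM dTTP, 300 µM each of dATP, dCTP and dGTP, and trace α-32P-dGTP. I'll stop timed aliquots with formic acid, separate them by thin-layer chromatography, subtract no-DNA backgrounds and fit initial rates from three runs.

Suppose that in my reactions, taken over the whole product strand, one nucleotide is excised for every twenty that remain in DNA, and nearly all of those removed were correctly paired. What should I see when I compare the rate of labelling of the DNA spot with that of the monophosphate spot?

The DNA spot should gain label roughly twenty times as fast as the dGMP spot. After background subtraction, both should initially rise linearly, with dGMP accounting for about 5% of their combined signal.

The α-phosphate stays with the nucleotide, so each retained guanine labels DNA and each one inserted and then excised yields labelled dGMP. Both come from the same dGTP pool, so specific activity cancels. Any dGTP hydrolysed by the helicase gives dGDP, which runs separately.

The tracer reports only guanine, so the ratio would shift if guanine were removed much more or less readily than other bases. Here, though, the cytosine-rich template makes guanine about half of the product, so it contributes heavily to the overall average. Excision is also almost entirely of correctly paired nucleotides, so it should broadly follow product composition rather than the frequency of particular mismatches. Base preferences may move the ratio modestly, but there is no reason to expect a large bias. The factor of one half applies to both spots, leaving slopes of about 20:1.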